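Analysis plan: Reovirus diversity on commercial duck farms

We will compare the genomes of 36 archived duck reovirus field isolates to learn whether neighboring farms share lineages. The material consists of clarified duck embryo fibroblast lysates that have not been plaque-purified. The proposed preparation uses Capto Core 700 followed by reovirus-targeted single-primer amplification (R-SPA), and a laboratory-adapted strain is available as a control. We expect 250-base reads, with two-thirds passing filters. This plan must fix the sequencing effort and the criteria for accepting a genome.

**Source of the reads.** Each library samples a mixture of viral and cellular nucleic acid. Because the resin traps only material below about 700 kDa, large host molecules probably persist, and R-SPA amplifies some of them. In chicken cultures, this generally leaves field isolates with a viral share of 1–5%, although adapted strains may do far better. We will therefore exclude the control from all yield estimates.

**Preparation.** Host rRNA depletion will be mandatory, since it usually raises that share past one half in chicken material. Lysates will receive two resin treatments, and RNA will be extracted from the unbound fraction. We will hybridize DNA probes matched to duck 18S, 28S and mitochondrial RNAs, digest with RNase H, remove the probes with DNase I, and purify on beads. Reverse transcription, R-SPA and library construction will follow in that order.

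**Pilot.** The chicken evidence is limited, and its transfer to duck cells is untested. We will split RNA from several field isolates, deplete one portion of each, and map both portions to duck and reovirus references. The depleted portions will supply our working viral fraction.

**Sequencing effort.** We will target a 200× mean to obtain roughly 30× per segment, using this formula:

Raw reads per isolate = 200 × 23,500 / (usable read length × fraction passing × viral fraction).

Provisionally, we will assume 10%, reserving 50% for any isolates later plaque-purified. This requires about 280,000 reads each, or 10 million overall, and we will order 13 million to allow for imbalance. Omitting depletion could raise the requirement to about 50 million at 2% viral.

**Acceptance.** Host-filtered reads will be assembled de novo. A genome will enter the farm comparison only if it has ten segments, totals about 23.5 kb and shows adequate coverage on each segment. Mean depth alone will not qualify it. Overlong assemblies containing divergent, well-covered alternatives for a segment will be treated as possible mixtures and referred for plaque purification or additional sequencing.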